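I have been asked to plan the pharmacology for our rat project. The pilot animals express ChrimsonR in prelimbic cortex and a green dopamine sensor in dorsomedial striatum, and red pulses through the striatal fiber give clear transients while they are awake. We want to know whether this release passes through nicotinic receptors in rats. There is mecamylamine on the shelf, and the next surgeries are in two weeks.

The drug route has to be settled before those surgeries. An intraperitoneal injection is tempting, but in mice even 10 mg/kg can spare dopamine driven from cortical terminals while strongly suppressing sensory responses. If my rats showed no change, I could conclude nothing.

So I will order optofluid cannulas, which let me illuminate, record and infuse at one spot. The pilot rats would need infusion access added.

In each session I will stimulate every 30 seconds for about 7.5 minutes, infuse mecamylamine (2 µg/µL in sterile saline) at 0.06 µL/min for 10 minutes, and record again. Every rat also gets saline on another day, in counterbalanced order, to reveal losses from fluid and rundown. My comparison is 100 × post-infusion peak / baseline peak, drug against saline within each animal.

A drop of a little over half would be plausible, but these are mouse settings, so I need to pilot them. Mecamylamine this concentrated can also block NMDA receptors. Before calling any loss nicotinic, I should confirm that evoked acetylcholine survives it.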